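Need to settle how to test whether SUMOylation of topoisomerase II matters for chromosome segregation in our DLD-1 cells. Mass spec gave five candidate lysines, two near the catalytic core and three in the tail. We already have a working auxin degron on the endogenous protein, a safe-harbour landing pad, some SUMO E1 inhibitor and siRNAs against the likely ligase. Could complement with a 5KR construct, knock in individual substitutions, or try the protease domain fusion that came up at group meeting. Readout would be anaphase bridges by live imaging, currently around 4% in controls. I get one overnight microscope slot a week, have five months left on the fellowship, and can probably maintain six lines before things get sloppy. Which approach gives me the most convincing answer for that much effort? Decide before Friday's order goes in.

Complement the degron from your landing pad, with 5KR as the main test. Acute replacement limits adaptation, and every construct shares one background. Single knock-ins are slow and likely to be masked by redundant sites, while a protease fusion can also deSUMOylate neighbouring proteins.

1. On Friday, order wild type, 5KR, tail 3KR and core 2KR, identically tagged, without the degron and preferably inducible. With empty vector, that makes five lines and leaves one spare. The split matters because core substitutions could damage catalysis directly.

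2. Spend the first six weeks making pools and checking for near-endogenous expression and chromosome localisation. Use those microscope slots to optimise depletion, starting with two to four hours of auxin. Empty vector should fail badly, and wild type should restore bridges to about 4%.

3. By week eight, confirm that 5KR loses SUMOylation. Use a denaturing pulldown from mitotic cells with 20 mM NEM, blot for SUMO2/3, and use your E1 inhibitor as the negative control. Order kinetoplast DNA now to check decatenation too.

4. In months three and four, image all lines side by side in a multiwell dish, every three minutes, and score blind. Detecting a rise from 4% to 8% takes about 550 anaphases per line, spread over at least three nights. Thymidine release boosts the yield, and fluorescent H2B is safer than DNA dyes, which can cause damage.

5. Keep month five for an independently derived mutant line and ligase knockdown, which should add little to 5KR if they act in one pathway.

More bridges in an active, SUMO-deficient mutant would be convincing, especially the tail 3KR. If SUMO is gone but bridges stay flat, stain fixed cells for PICH, since ultrafine bridges are invisible with H2B, and try a low dose of ICRF-193. If 5KR remains SUMOylated, drop the split mutants and switch to the protease fusion with a catalytically dead control.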